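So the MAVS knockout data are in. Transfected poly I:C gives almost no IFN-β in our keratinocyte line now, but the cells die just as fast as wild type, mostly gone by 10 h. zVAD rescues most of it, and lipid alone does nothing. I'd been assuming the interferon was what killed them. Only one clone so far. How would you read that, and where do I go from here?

My reading is that the cells die by apoptosis through a route that needs neither MAVS nor much interferon. The best bet in keratinocytes is TLR3 signalling through TRIF, RIPK1 and caspase 8, since lipid transfection also delivers plenty of RNA to endosomes. Next come PKR and OAS/RNase L, which both shut down protein synthesis and deplete short-lived survival proteins. One of these, cFLIP, restrains caspase 8, so PKR can make a harmless TLR3 signal lethal. That happens in HeLa but needs testing in your line. All this remains provisional with one clone, and basal interferon could still be maintaining those sensors.

I'd go in this order:

- Confirm the result in two more clones or a knockout pool made with a different guide. Blot for MAVS, and check that adding it back restores IFN-β.
- Test interferon directly by giving wild-type and knockout cells 1 µM ruxolitinib an hour before transfection, confirming loss of phospho-STAT1 in wild type. Unchanged death argues strongly against induced interferon. Include a 48 h pretreatment to test basal priming, and IFN-β alone at 1,000 U/ml.
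- In the same experiment, try poly I:C without lipid. Killing would point to TLR3, although survival wouldn't exclude it. If they survive, repeat with 10 µg/ml cycloheximide to deplete cFLIP, alongside cycloheximide alone. Bafilomycin can also alter delivery, so trust protection only if PKR still activates.
- Collect samples at 2, 4 and 6 h for cleaved caspases 8, 9 and 3, both cFLIP isoforms, phospho-PKR and phospho-eIF2α. Run RNA on a Bioanalyzer to look for RNase L's discrete rRNA fragments, including a zVAD sample because apoptosis also degrades rRNA.
- Make pooled TRIF, PKR and RNase L knockouts in the MAVS-null background to see which pathways are required. If each protects only partly, combine them, starting with TRIF plus PKR, as these routes can overlap or cooperate.

Follow death by live imaging with a membrane-impermeant dye out to 24 h, and include tenfold and hundredfold lower poly I:C doses, since a saturating dose could hide a MAVS contribution. If the death remaining under zVAD matters, blot for phospho-MLKL and add 10 µM Nec-1s, because caspase inhibition can divert RIPK3-expressing keratinocytes into necroptosis.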